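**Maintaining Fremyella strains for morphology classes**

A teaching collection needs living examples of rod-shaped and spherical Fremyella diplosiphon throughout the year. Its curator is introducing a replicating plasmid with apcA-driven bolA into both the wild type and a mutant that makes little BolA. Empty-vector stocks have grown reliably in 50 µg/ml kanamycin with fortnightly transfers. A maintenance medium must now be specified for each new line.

Use 3.5 µg/ml kanamycin for the wild-type overexpressor, regard that as its probable upper limit, and hold a reserve flask near 2 µg/ml. The stock recipe is roughly ten times too strong, so even cutting it to 10 µg/ml can lose the line. Heavier selection is thought to favor plasmid-rich cells that make more BolA than they can survive.

The mutant may tolerate somewhat more, but expect single digits there too. Test each host in twofold steps from 50 down to about 1.6 µg/ml, beside plasmid-free cells. Withhold judgment for several transfers, since a culture can initially grow at about four times its lasting limit. At each transfer, centrifuge an aliquot. Pink or blue liquid above the pellet reveals lysis.

Adopt a dose at which cells stay intact and keep the plasmid, then confirm elevated BolA by immunoblot against an equally dosed empty-vector control. Where plasmid-free cells survive, rely on young stocks and frequent plasmid checks. These figures rest on limited culture observations, so confirm them in your own flasks.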